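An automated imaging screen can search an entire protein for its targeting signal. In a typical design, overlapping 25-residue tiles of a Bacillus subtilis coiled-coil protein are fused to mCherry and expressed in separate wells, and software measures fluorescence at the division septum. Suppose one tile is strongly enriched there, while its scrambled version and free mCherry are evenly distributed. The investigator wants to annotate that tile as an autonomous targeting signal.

Retest the tile with a strictly monomeric fluorescent protein alongside dimerizing point mutants of that same protein. Use superfolder GFP V206K as the monomer, and make one variant with alanine at 206 and another with N149Y, keeping the linker and tagged end fixed.

This matters because tiling separates a binding segment from the coiled coil that may normally pair it. Though nominally monomeric, mCherry appears to self-associate weakly in bacteria and could restore that pairing. The scrambled tile and free tag lack the binding segment, so they stay diffuse either way.

Image intact fusions at similar concentrations, scoring the fraction of fluorescent cells with septal signal in about 100 cells from each of three cultures. Include every free tag and the full-length monomeric fusion.

A tile that localizes with the monomer needs no added dimerizer. If it localizes with both dimerizing variants but not the monomer, and free tags are diffuse, annotate it as "sufficient when dimerized." Localization with mCherry alone is tag-dependent and unexplained. Evidence for this artifact is narrow and its frequency unknown, so let the retest decide.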